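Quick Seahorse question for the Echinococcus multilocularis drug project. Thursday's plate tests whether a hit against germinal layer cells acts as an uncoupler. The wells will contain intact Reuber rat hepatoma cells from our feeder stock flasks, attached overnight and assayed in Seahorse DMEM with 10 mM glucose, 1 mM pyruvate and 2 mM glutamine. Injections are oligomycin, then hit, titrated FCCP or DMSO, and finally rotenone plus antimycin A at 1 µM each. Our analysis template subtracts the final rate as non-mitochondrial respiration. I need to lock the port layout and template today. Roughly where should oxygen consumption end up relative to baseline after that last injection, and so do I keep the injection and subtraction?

The cells in the well decide what these inhibitors do. Echinococcus has unusual respiratory options, including malate dismutation, but this plate contains rat hepatoma cells with a conventional mammalian chain. Coming from feeder stock flasks, they have not shared medium with the parasite, so there is no reason to expect parasite material. Rotenone and antimycin A at 1 µM each should comfortably block complexes I and III.

The medium offers no way around that block. Glucose, pyruvate and glutamine all supply electrons upstream of complex III, and nothing listed, unlike ascorbate with TMPD, feeds cytochrome c directly. Glucose also supports glycolytic ATP production after oligomycin, which should keep the cells viable through the run. Liver-derived cells do have oxidases and oxygenases that consume oxygen, but that residual is precisely what the subtraction is meant to remove.

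The earlier injections do not undermine it either. Oligomycin and FCCP alter the proton circuit, and neither can restore electron flow through an inhibited chain. Excess FCCP can depress respiration, which the titration already addresses, and the DMSO wells cover the solvent. The hit could conceivably consume oxygen by redox cycling, but nothing stated suggests that, and it would show as a raised final rate against DMSO in data you are already collecting. That makes the last injection useful in its own right: genuine uncoupling should lift respiration after oligomycin, and the rise should disappear when the chain is blocked.

Keep the injection and the subtraction. Expect oxygen consumption to fall to roughly 10 to 25% of baseline, at or below the oligomycin plateau. I am confident of the large drop, less so of the exact percentage. Lock oligomycin in port A, hit, FCCP or DMSO in port B, and rotenone plus antimycin A in port C, with the template unchanged.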